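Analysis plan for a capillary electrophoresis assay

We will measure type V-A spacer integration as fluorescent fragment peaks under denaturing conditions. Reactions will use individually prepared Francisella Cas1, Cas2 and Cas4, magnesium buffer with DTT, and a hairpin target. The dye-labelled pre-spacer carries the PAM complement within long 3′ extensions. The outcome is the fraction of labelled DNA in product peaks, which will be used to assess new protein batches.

Batches will be judged on sequentially assembled reactions. Pre-spacer will first receive only Cas4, at about 5 µM for 30 minutes at 18 °C, adjusted so that shortened fragments persist. Cas1 (1 µM), Cas2 (5–10 µM) and target will follow for 30 minutes at 30 °C. Cas1 can inhibit this Cas4, so simultaneous addition would leave the extensions untrimmed and make good batches appear dead, whatever the detector. Because existing support is qualitative, we will include simultaneous reactions as a check, but their missing peaks will not disqualify a batch.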